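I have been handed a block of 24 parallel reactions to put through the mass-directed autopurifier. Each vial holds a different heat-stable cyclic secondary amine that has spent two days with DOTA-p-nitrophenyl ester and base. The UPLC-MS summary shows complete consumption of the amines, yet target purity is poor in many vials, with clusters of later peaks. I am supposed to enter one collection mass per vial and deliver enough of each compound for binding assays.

If I collect only the target masses now, the instrument will discard any conjugate still carrying extra p-nitrophenyl groups on its chelator. That material is recoverable. I will first extract ions for each target plus 121.02, 242.04 and 363.06. Vials showing those adducts will stir at 70 °C for 3 hours, before any evaporation or acid, to cleave the groups. The others need no heating. Since that timing may not suit every compound, I will confirm that the adducts have gone and the targets have grown before loading the purification queue.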